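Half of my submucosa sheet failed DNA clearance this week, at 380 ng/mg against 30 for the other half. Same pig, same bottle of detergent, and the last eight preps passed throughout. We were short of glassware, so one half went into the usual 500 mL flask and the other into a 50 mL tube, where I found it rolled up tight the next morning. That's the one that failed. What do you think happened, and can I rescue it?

The rolled half almost certainly didn't get enough exposure to the solutions. Its inner layers were shielded, and the small tube gave it less detergent and poorer mixing, so DNA stayed trapped. With the other half and eight earlier preps passing, I wouldn't change the protocol.

It is probably rescuable, provided it has been kept cold and shows no sign of contamination. Unroll it in PBS, move it to the 500 mL flask and repeat the detergent step with fresh solution at your usual volume and agitation. Check after the first hour that it is still open, and secure it loosely to plastic mesh if it curls again. Wash fully, since a roll traps detergent too.

Retest pieces from the former center of the roll, the middle and the outer edge, aiming for under 50 ng/mg dry weight in each. If any remain high, try DNase I at about 50 U/mL in buffer containing magnesium and calcium for two to four hours at 37 °C. Rinse the detergent out first, as it can inactivate the enzyme, and wash well afterward.

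Label this half as reprocessed, because extra detergent can strip matrix components and alter mechanics. For sensitive comparisons, use the half that passed and keep this one for pilot work.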